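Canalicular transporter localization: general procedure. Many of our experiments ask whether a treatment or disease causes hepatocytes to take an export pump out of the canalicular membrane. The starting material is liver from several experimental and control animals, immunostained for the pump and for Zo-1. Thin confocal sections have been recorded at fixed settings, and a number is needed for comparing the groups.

The usual approach divides central canalicular signal by cytoplasmic signal, or takes the fraction inside the canaliculus. Both understate differences, probably because a thin slice catches microvilli in some canaliculi and empty lumen in others. Measure at the tight junctions instead.

1. Extract perpendicular profiles, 8 µm by 0.3 µm at 0.1 µm per pixel, from straight, unbranched stretches. Bends and branches distort the trace.
2. Filter on Zo-1 only, so that the outcome cannot influence selection. Require peaks 0.8–2.5 µm apart, heights within 15%, a valley under 20% of the lower peak, and flat tails. Matching peaks place membrane in the focal plane. Adjust the spacing to your canaliculi, and expect that software may accept only a few percent.
3. Rank by symmetry and valley depth, weighted equally, and retain the top 20–30 per image. Marginal profiles can make controls appear different.
4. Define M as the transporter signal summed in 0.5 µm windows centered on both peaks. **Exclude the center.** This choice matters most, because central dimness cannot distinguish empty space from lost protein.
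5. Define N as the next 0.5 µm outward and F as a deeper 1 µm window, again summing both sides. These capture internalized protein. Use longer trial profiles to see where the signal levels off, then keep the windows fixed.
6. Compute **M/(N + F)**, which decreases with retrieval. Compare groups with animals as replicates, since single profiles overlap widely and are not independent.
7. Confirm that the mean Zo-1 trace has two symmetric peaks, that controls agree, and that known retrieval reduces the ratio. These checks matter because the evidence ranking the measures is limited and the optical explanation is untested.
8. Report whole-profile variance as a cross-check, since it can do slightly better on hand-drawn lines.

The procedure requires two resolved junction peaks. Revalidate it for thicker optical sections or other tissues.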